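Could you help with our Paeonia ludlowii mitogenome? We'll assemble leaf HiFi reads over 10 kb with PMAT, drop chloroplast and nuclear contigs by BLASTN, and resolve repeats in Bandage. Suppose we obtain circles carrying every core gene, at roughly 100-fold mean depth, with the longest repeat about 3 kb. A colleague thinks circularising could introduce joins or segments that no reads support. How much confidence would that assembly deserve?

If this assembly later proved wrong despite its gene content and mean depth, I would look first at repeat resolution in Bandage. A wrong path could keep every gene and barely change the average coverage, so neither check would reveal it.

For that to happen, though, the reads would generally have to leave the path ambiguous. Yours all exceed 10 kb, and the longest repeat is about 3 kb. At 100-fold depth, roughly 50 or more should cross each copy with a kilobase of flanking sequence on both sides. The graph's connections also come from read overlaps, and choosing a path through them adds no new sequence. An unsupported join or segment would therefore need something like a manual editing error or acceptance of a very weak connection. Both are unlikely here and easy to spot.

The other step I would revisit is the BLASTN filter, because plant mitogenomes contain real plastid-derived sequence that could be discarded without losing a core gene. However, removing such a segment would usually leave dead ends in the graph, and most insertions are short enough for your reads to anchor in mitochondrial flanks. Circles that close along existing connections argue against that loss.

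I would give the assembly high confidence, and I expect your colleague's concern not to be borne out. To demonstrate that, map the reads back with the plastome included as a competing reference, rotate the circles to check their closing points, and show per-base depth and junction-spanning reads. You should see continuous coverage and well-supported joins. A minority of reads may support alternative arrangements at repeats, as expected from mitochondrial recombination, so present the circles as a well-supported representation of the genome that may coexist with other forms in the leaf.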